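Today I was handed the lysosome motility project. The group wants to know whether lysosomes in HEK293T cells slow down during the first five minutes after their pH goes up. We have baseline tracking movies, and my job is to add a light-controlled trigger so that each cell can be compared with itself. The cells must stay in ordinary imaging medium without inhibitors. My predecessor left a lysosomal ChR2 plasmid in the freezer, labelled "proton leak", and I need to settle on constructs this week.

I should use lysosomal NpHR3.0, the chloride pump, and drive it at 594 nm. The freezer plasmid is tempting, but conducting protons does not guarantee a net loss of acid. With V-ATPase working, ChR2 acidifies HEK293T lysosomes, and it alkalinises them only once the pump is blocked. I would be tracking the response to the opposite of what we intended.

I will cotransfect the mCherry-tagged NpHR3.0 with lysosomal pHluorin and image the reporter with weak 488 nm light. For each cell, I will divide background-subtracted fluorescence by its value before stimulation. I want to see that ratio climb over one to three minutes before I analyse any speeds. Cells carrying just mCherry and pHluorin will get the same light, and I will choose the lowest power that gives a clear rise while they remain flat.

The evidence for this tool is modest and leaves the duration of the shift open, so I will record pHluorin for all five minutes. Any slowing could also reflect chloride or voltage changes.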